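What else could make your number go up? Stain tumour spheroids with LysoTracker Deep Red, and you might take total brightness for stress. Yet the dye labels the living outer layers, so big untreated spheroids outshine small drugged ones. They just have more viable tissue.

Or score people as exploring whenever they pick the less valuable of two options. Reverse the rewards, and anyone who clings to an earlier preference earns a high score through habit alone. In both cases, a quantity we never meant to measure decides who comes top.

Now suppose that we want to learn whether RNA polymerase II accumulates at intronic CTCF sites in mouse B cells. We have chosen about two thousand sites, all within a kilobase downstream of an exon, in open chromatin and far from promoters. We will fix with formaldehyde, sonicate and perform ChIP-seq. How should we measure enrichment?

Our counterpart to tissue mass or habit is the DNA that each site releases before it meets an antibody. Open sites probably release it more easily. Analogy won't give you the size, but at these sites input alone can rise two- to threefold, enough to look like pausing. Mappability correction leaves that bump standing, and IgG and unbound sites can both be flat.

So sequence input from the same cells, with the same protocol and similar depth. Pair each site with an unbound position in its transcript, equally far from a splice site. Plot all four profiles, and test whether ChIP per input is greater at CTCF sites. If it is, ask whether the input merely dipped. Even without a dip, heavily transcribed regions can give false enrichment, so find a matching sense-strand peak in nascent RNA before you claim pausing.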